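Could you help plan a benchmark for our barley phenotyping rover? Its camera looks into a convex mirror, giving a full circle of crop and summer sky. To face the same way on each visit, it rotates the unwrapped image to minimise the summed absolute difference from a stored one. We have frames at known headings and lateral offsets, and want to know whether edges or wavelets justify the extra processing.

The standard benchmark uses untouched greyscale, which flatters both alternatives because they discard bright, uniform sky as well as extracting features.

Mask the sky in stored and live frames, set it to zero, and preserve the remaining intensities. Verify that crop-to-sky contrast falls. Adopt an encoding only if it tolerates more offset than this version. At 1°/px, masking can take pixels from near the bottom to parity with edges, above wavelets, though barley needs its own check. Include 0.5°/px, since wavelets are likely to gain through fine detail rather than smoothing.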